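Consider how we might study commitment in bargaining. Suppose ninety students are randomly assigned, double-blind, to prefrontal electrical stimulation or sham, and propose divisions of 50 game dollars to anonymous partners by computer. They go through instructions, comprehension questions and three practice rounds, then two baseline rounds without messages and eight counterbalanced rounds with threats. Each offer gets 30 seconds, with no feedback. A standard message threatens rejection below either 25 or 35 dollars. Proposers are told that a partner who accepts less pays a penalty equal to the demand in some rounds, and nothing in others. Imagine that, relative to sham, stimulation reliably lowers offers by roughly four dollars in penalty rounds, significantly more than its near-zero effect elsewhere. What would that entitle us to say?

Let's begin with the payoffs. With the penalty, accepting less than the demand leaves the partner with a net loss, so rejection is credible. Without it, accepting any positive offer pays. Now suppose we announced an effect on responses to commitment and were wrong. What could our controls have missed?

One candidate is that stimulation makes people lose track of the penalty rule. Comprehension questions establish that they learned it, but not that they used it on every round. If credible threats add roughly ten dollars, people would need to overlook the rule on about 40% of penalty rounds to lose four. That is a large failure for a simple, practised rule with 30 seconds available. Confusing the conditions should also raise offers in no-penalty rounds, which we don't see. Gross confusion is unlikely, although subtler changes in reasoning about the partner's payoffs could be how the effect works.

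Alternatively, stimulation might make everyone stingier, with a floor hiding this elsewhere. That would require control offers to sit near the minimum, whereas ultimatum proposers usually offer a substantial share. We can check the distributions, but we should expect ample room to fall.

We would be entitled to say that this stimulation causally reduces concessions when a threat is backed by a binding penalty, relative to empty threats or no message. We could not call that better bargaining, since offers below a binding demand should be rejected, nor claim a dedicated commitment circuit or distinguish altered payoff reasoning from greater reluctance to yield.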